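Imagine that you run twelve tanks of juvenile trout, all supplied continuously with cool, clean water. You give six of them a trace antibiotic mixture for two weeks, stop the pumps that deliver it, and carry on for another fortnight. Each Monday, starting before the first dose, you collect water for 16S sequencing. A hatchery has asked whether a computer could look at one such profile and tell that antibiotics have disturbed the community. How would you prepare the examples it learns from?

A quick analysis would mark all four Mondays after dosing began as disturbed, and half or more of those positives might look like controls. The model would probably raise false alarms, or learn the quirks of individual tanks.

Why? You have heard that antibiotic effects linger in hosts, and fish skin can indeed stay altered. But water is replaced, plausibly carrying away both drug and suspended bacteria. Its shift can fade within a week of washout. At low doses, that shift can also take two weeks to become clear. So the water must earn its label by differing from that day's controls.

Freeze filters from every Monday. Sequence both groups from the last exposure day first, and then the baseline. Buy a third date in washout if you care about fading, or in mid-exposure if you care about early warning.

Now pencil in your labels. Controls and baseline are undisturbed. Treated water at the end of exposure is disturbed, subject to confirmation. Early exposure is uncertain. A week or more into washout, write "no detectable disturbance", and keep dosing history in another column.

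Next, put two tanks per group aside and test those labels on the other eight. Equalise read depth, calculate Bray–Curtis dissimilarities, and run PERMANOVA one date at a time, since controls drift as well. Ask whether treated-to-control distances exceed those among controls and those at baseline. Washout water becomes a positive only if that excess survives. Leave doubtful sets out.

Watch your effect size. R² is the treatment share of the total sum of squares, and chance alone gives 1/(n−1) on average, about 0.14 here. Shuffle whole tanks, and remember that three per group could never give p below 0.1.

Finally, see whether scores in your reserved tanks climb with exposure and drop afterwards.

The evidence for these timings is thin, and low power may hide a lingering shift. Measure them again for ponds, recirculation, therapeutic doses or persistent residues, and never take ordinary-looking water as proof of recovered fish.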